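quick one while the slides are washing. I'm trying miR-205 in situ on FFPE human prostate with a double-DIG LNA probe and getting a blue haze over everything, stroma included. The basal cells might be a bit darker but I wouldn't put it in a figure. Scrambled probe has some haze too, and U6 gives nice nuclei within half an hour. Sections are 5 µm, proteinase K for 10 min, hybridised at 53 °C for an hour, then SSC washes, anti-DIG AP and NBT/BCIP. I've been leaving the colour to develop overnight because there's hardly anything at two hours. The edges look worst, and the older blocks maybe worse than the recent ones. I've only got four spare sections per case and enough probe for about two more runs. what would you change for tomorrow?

Most likely the overnight development is building background over a weak signal, with drying at the edges. Try a pilot on one recent, expendable block.

1. Keep sections fully covered and humidified throughout.
2. Use fresh NBT/BCIP with levamisole, in the dark at 30 °C. Replace it at two hours, check hourly, and stop when scrambled starts colouring.
3. Block with 2% sheep serum and 1% BSA, use anti-DIG around 1:800, and lengthen the washes afterwards.
4. Compare 10 and 20 minutes of proteinase K, since abundant U6 can hide poor unmasking.

Include scrambled and a no-probe slide, which costs no probe. Haze without probe implicates detection. If only that slide is clean, raise hybridisation and stringent washes to 56 °C for the last run. Judge success by basal cells in benign glands.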